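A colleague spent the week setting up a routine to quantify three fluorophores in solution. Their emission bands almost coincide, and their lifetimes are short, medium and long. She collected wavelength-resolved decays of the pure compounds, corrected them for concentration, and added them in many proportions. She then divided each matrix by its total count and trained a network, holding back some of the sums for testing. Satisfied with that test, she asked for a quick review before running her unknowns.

Review: I would change the scaling and retrain first. Division by total counts leaves the spectral outline intact. Small differences in that outline raise or lower entire decays, making them easier to learn than differences in lifetime. A real solution never quite matches the summed outline, so the network may inflate whichever compound the mismatch resembles and all but erase another. The held-back sums share the training data's outlines and cannot warn of this.

Keep the summing as it is. Afterward, exclude the faint wavelengths where replicate lifetime fits become erratic, using the same exclusion throughout, because rescaling them would boost noise. Then divide each remaining decay by its own peak height, read from a smooth polynomial through that matrix's channel maxima. Every trace should begin near 1. Process the unknowns in exactly this way too.

This advice has had little testing, and the separate benefits of masking and rescaling are not established. Prepare several known blends in the reference solvent and run both versions of the network on them before reporting anything.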